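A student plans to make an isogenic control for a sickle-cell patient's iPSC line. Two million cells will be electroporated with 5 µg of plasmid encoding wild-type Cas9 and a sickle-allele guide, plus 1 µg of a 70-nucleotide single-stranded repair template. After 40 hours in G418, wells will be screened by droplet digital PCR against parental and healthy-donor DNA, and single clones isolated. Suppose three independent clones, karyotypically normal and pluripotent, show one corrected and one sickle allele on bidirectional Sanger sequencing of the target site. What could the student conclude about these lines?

Seeing both the corrected and sickle sequences shows that two alleles amplified and one was repaired. Cas9 could also have cut elsewhere, but to mislead, a mutation would have to affect the phenotype studied and be shared across clones. Expression is transient, most off-target changes are functionally silent, and three independent clones are unlikely to share a consequential one. Sequencing the closest predicted sites, including the related HBD gene, is routine confirmation.

The student can conclude that these are heterozygously corrected, pluripotent, karyotypically normal lines with the sickle-trait genotype. Used together, they are suitable isogenic controls, and their erythroid progeny should make normal β-globin alongside the sickle form.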